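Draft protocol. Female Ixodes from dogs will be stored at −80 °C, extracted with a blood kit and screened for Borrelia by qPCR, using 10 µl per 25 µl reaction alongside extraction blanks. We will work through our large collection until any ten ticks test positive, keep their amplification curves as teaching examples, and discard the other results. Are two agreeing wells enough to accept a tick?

Comments. Decay in storage is little worry at −80 °C. More striking is the large share of extract in a sensitive reaction, since whatever accompanies a target can suppress its signal. Glutathione assays likewise read low after certain solvent extractions, probably because residual solvent hinders the enzyme.

Extracts of host-collected ticks, even flat ones, can fail outright for one target. Laboratories differ on this, so a prevalence survey should check a 2 µl volume by counting failures in dozens of spiked extracts. But inhibition misleads only when negatives are interpreted, and you are discarding yours. It cannot create a positive, and any ten will serve.

1. Keep 10 µl, in duplicate.
2. Accept a tick when both wells amplify and the blanks stay negative.
3. Stop at ten.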